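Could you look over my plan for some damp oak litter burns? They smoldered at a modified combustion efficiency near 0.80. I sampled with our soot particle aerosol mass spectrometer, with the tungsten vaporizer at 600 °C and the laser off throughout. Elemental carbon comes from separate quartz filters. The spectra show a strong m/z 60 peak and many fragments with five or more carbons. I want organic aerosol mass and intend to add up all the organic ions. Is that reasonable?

Yes, go ahead. Smoke like yours causes trouble when the 1064 nm laser is running, because it probably chars organics into C₅⁺ and larger bare carbon clusters. Black carbon must then be calculated from C₁⁺–C₄⁺ alone. Your laser was off, so it made no char, and your elemental carbon is measured separately.

Fit the spectra normally and keep the heavy organic fragments, along with C₂H₄O₂⁺ at m/z 60, the usual biomass smoke marker. Total their nitrate-equivalent signals with the other organic ions, then divide by the organic relative ionization efficiency times the collection efficiency.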